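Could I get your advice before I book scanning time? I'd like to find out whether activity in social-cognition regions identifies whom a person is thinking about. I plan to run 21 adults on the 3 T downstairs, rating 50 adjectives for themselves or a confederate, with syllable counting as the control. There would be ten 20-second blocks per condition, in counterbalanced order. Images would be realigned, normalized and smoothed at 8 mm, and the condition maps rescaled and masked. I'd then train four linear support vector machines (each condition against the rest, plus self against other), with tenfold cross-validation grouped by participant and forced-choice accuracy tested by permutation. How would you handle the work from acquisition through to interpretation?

The main interpretive risk is that syllable counting differs from trait judgement in semantic demand and effort. This could account for much of the accuracy against control, but the self-versus-other classifier uses matched tasks and largely avoids it. That comparison does combine identity with familiarity, which limits the claim without undermining the design. Smoothing at 8 mm is a smaller concern, since decoding across people depends on the coarse patterns that survive it.

The plan can therefore proceed. Acquire whole-brain images at roughly 2 to 3 mm with a repetition time of about two seconds, plus a structural scan and field map. Present five adjectives per block, include fixation periods, and record ratings and response times. After preprocessing, model the three conditions with motion regressors, producing one map per condition per person. Rescale each map independently, fix the mask beforehand, and confine any tuning to training folds. Permute labels within participants, repeating the entire cross-validation each time.

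Expect strong separation from counting and weaker separation of self from other. With 21 pairs, roughly 15 or 16 correct will be needed for significance. Success would show that these regions distinguish judging oneself from judging this confederate in new participants. Identifying particular people would require several targets of matched familiarity.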